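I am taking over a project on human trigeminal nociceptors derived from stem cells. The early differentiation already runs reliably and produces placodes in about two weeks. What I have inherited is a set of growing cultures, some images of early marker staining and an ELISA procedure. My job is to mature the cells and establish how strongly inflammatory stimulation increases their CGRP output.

A release value arises when peptidergic neurons secrete CGRP into the medium during 24 hours of inflammatory soup, and I divide that concentration by the vehicle value. The ratio therefore depends on a fate settled weeks earlier, apparently with help from the flat cells bordering the placodes. If I purify the placodes, CGRP fades, however promising the early images look. If I never passage them, they keep their fate but overgrow.

That leaves replating both populations together around day 15. I will disperse the full culture gently with Accutase and calculate cells per well as growth area times 200,000 cells/cm². They go onto Matrigel, in medium supplemented with 2 µM forskolin, N2, B27 lacking vitamin A, 20 ng/mL BDNF and 0.2 mM ascorbic acid.

Once they reach day 55, I expect a ratio of around three to five, with forskolin held constant. I can't assume this transfers to every line, given the sparse evidence, so I'll repeat the staining at maturity and include a four-hour, 80 mM KCl control.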